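Levan agar is meant to reveal bacteria that cut levan, a large fructose polymer. One expects a clear zone around each active clone, but some make the agar cloudier instead. Clearing probably needs more extensive digestion, so cleavage is best confirmed by looking for the fragments themselves.

In general, a sign that takes more than the activity to produce will be missing from some active samples.

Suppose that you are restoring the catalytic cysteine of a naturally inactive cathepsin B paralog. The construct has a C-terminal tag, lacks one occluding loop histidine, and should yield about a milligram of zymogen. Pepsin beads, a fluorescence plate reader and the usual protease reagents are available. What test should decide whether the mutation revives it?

The protein will still differ from its active relatives, so it might perform their reaction without showing all their customary signs.

| Part | Levan screen | Restored paralog |
|---|---|---|
| Activity sought | Cutting polymer | Cutting peptide |
| Customary sign | Clear halo | E-64 inhibition or probe labeling |
| Further requirement | Probably extensive digestion | Normal ligand binding |
| Error | Active clone discarded | Real rescue denied |

The cases share a logic and not a mechanism, so the details must come from the enzyme. A restored paralog can be active while resisting E-64 and failing to label with DCG-04, although others may behave normally. It can also consume itself rapidly, so timing matters in a way that the plate doesn't suggest.

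Choose a brief activation from a time course at pH 4 and room temperature, looking especially within the first five minutes. Add 10 µM pepstatin A, spin, and assay immediately with 25 µM Z-Phe-Arg-AMC and 2 mM DTT, starting near pH 6. Whatever the inhibitor sensitivity, score rescue when cleavage reproducibly rises with processing and concentration while the matched, undegraded parent and a pepsin-only mock remain at background.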